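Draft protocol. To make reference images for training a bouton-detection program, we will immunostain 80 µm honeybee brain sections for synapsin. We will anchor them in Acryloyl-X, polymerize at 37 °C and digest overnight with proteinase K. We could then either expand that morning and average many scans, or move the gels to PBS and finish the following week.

Comments. Averaging works around a signal presumed lost to harsh treatment. Yet securely held structures often withstand such handling, as the exon junction complex stays locked on RNA in detergent that dislodges other proteins. Gel-anchored fragments may likewise remain available to antibodies, and neglecting them could leave faint boutons out of your training images.

Choose the later finish, because staining again after digestion can substantially improve signal in this tissue.

1. Wash out the protease with PBS.
2. Repeat anti-synapsin at 1:50 for two days at 4 °C.
3. Wash, then repeat the secondary at 1:250 for two days at 4 °C.
4. Wash, and expand through six 15-minute water changes.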